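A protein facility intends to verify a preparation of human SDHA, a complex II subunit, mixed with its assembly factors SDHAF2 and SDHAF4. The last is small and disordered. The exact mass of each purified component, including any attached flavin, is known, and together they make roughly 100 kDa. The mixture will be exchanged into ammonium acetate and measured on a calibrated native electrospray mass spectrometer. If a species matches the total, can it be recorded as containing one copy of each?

The answer follows from what produces the signal.

On a native gel, distance traveled depends on charge, shape and sieving, and mass is inferred by comparison with markers. That inference fails for purified human SDHAF4 on 10% gels, where it forms a ladder and places SDHA complexes near 150 kDa. Gel results differ from lab to lab, so anyone assigning gel bands should check them with purified standards and co-immunoprecipitation, matching detergent and lipid for membrane proteins.

This facility, however, will measure the mass-to-charge ratio of intact ions. Whatever causes the gel shift, nothing here travels through a gel, and the charge is calculated explicitly.

1. A complex of mass M carrying z extra protons, each of mass p = 1.0073 Da, gives a peak at x = (M + zp)/z.

2. The same complex appears with several charges. Choose two neighboring peaks in its series, calling the higher position x₁ and the lower x₂. Their charges are z and z + 1.

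3. Both peaks come from the same mass, so z(x₁ − p) = (z + 1)(x₂ − p).

4. Rearranging gives z = (x₂ − p)/(x₁ − x₂). Round this to the nearest integer.

5. Calculate M = z(x₁ − p), repeat across the series, and average. An extended protein may collect more protons, but that changes z and leaves M the same.

6. Add the known component masses for each candidate composition, including cofactors. Compare these totals with M, allowing for the small excess that retained solvent and salt normally contribute. Gaining or losing SDHAF4 changes the total by around 10 kDa, far more than that excess.

Adding masses is therefore the right approach. Record the matching species as one copy each of SDHA, SDHAF2 and SDHAF4.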